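Lower test error means a better model, a simulator would think. Yet I read that fixing single-atom energies from the training mean can slightly improve scores while warping the fitted interactions. Unexplored barriers may become downhill slopes, probably for want of a deep binding well.

My reading on fats is similar. Restrict each phase to one NMR decay shape, and nonexistent α crystals appear, probably because their term mops up what the other shapes miss. Both times, something is locked wrongly and something free bends around it.

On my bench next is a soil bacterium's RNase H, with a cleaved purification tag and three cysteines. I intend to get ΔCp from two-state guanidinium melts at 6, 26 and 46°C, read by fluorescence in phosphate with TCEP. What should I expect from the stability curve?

I'm locking in two states and leaving curvature free to bend. I can expect a flawless fit, since three points determine three parameters, but that means even less than the simulator's score. If the 6°C value is too high, I'll understate ΔCp.

That's only a suspicion here. It does happen in wild-type E. coli RNase H, whose apparent ΔG inexplicably stops declining below 15°C, dependent on one cysteine even under reducing conditions. A cysteine-free control therefore couldn't clear my protein. I'll add 10, 15, 33 and 40°C, all in duplicate, fit from 15°C up, and predict the colder values. Those that agree go back in; any systematic plateau beyond the combined uncertainties gets reported and excluded.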